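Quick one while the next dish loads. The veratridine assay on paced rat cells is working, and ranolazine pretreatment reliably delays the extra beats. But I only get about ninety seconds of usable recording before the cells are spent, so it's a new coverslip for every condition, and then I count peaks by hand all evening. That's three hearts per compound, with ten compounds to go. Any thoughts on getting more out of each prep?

Try much less veratridine first. Cells spent in ninety seconds are probably succumbing to sodium and calcium overload, since even a few modified channels add sodium with every beat.

1. Titrate from about 20 nM. That can trigger extra beats within minutes in paced mouse cells, but rat may differ, so adjust until events persist and cells survive. Slower pacing or ATX-II, starting around 3 to 10 nM, are alternatives. Confirm that ranolazine still works.

2. If cells last, record baseline, veratridine, veratridine plus compound, then veratridine alone to check that events return. Allow over two minutes each and count the last 50 seconds. Veratridine washes out poorly, so change dishes between compounds.

3. Widen the field. A 4× or 10× objective can capture dozens of rods, and brightfield at 50 to 100 frames per second is enough. Include only cells that follow pacing at baseline.

4. Use fewer cells per dish. Plate a few hundred in each small laminin spot or chambered well, and stagger them so the next is always ready. Keep the remaining cells at room temperature.

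5. Automate the counting. Draw a region over one end of each cell in Fiji, export intensity over time, and run SciPy's find_peaks. Use the stimulus times to flag unpaced beats, then report counts, latency and the fraction of cells affected. Check it against recordings you've already counted.

6. Share each heart across compounds. Five compounds in duplicate, with vehicle and ranolazine at the start, middle and end, comes to 16 dishes. That covers all ten at one concentration, each in three hearts, using six hearts instead of thirty. Randomize the order and save concentration curves for the hits. Hearts remain your biological replicates, however many cells you record.

You can build the counting script now on existing recordings. Have it flag missed paced beats too, because a compound that simply stops cells responding can otherwise look like your best hit.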